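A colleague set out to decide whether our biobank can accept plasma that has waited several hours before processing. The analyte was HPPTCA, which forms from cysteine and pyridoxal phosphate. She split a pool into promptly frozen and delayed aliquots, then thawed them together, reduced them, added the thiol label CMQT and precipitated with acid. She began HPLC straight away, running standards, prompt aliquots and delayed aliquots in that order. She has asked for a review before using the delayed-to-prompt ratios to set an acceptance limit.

These ratios cannot yet support a limit. Acid precipitation starts the labelling of HPPTCA, probably by opening its sulfur-containing ring to the remaining CMQT. The signal then builds for some five hours at room temperature. Her delayed aliquots ran last and were more fully labelled, which could conceal real decay or even suggest a gain. Her barely reacted standards would also inflate the concentrations. Steady cysteine peaks offer no reassurance, since cysteine reacts in minutes.

She should repeat the measurement on spare aliquots.

1. Prepare standards by adding 1–100 µM HPPTCA to pooled plasma, from stock kept dark at 4 °C for no more than four hours.
2. Treat 50 µL of each standard or sample with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine for 15 minutes.
3. React with 10 µL of 0.1 M CMQT for five minutes.
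4. Acidify with 10 µL of 3 M perchloric acid, then **allow five hours at room temperature**. This is the essential correction. The tubes must stay unchilled and acidic, with the excess label present.
5. Pellet the protein at 12,000 × g for ten minutes at 4 °C.
6. Inject in random order onto C18, using 0.1 M trichloroacetic acid, pH 1.7, and an eight-minute gradient of 11–40% acetonitrile. Read the HPPTCA peak, which precedes the aminothiols, at 355 nm.
7. Calibrate on heights corrected for the unspiked pool, then divide each delayed concentration by the mean prompt concentration.

The wait does not amount to further storage damage, because the labelled product is stable for at least 48 hours. However, only one laboratory's timings are available. She should follow one preparation hourly and into the next day, and base the acceptance limit only on injections made after its peak has flattened.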